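A small notch marks the classic spike of a noradrenergic neuron. Yet many likely noradrenergic cells in the rat pons lack it, so demanding one discards them. A locally calibrated timing ratio, backed by the recording site's anatomy, serves better. Any compulsory textbook trait excludes the real members that lack it.

Exercise.

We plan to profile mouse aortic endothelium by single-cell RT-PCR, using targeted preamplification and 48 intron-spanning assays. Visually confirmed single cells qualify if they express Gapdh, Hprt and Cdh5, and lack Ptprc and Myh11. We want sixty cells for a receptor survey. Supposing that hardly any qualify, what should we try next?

Solution. This plan also demands a textbook profile, so atypical members will fail however many we collect. Absence of Myh11 is our notch. Limited evidence shows that aortic endothelial cells can all carry a little of this smooth muscle transcript, for unknown reasons. We could therefore blame a good isolation for losses caused by the filter.

Judge Myh11 by level. Profile smooth muscle from the same aortas and plot both populations' Ct values. If the midpoint between their medians lies in a clear gap, keep Cdh5-positive cells with a higher Myh11 Ct or no signal, and flag overlapping cells. Then seek independent support, as anatomy supplies for spikes. Retained cells should generally express endothelial Gpr116 and Eltd1, with smooth muscle Lgr6 and Mrgprf low or absent.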